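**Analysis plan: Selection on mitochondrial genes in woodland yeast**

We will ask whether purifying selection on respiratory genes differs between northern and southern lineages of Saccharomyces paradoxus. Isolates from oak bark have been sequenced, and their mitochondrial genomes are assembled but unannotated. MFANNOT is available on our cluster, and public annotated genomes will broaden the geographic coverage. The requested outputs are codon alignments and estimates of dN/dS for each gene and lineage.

We will locate genes with genetic code 4 and interpret their codons with code 3. Although code 3 is correct for this species, it lets MFANNOT start genes at AUA, which is not a demonstrated initiator in yeast mitochondria. Stretches of AT-rich flanking DNA would then enter our alignments as coding sequence. Substitutions there would be scored as synonymous or nonsynonymous and could be mistaken for a change in selection.

1. We will annotate every assembly with MFANNOT using `-g 4`. The two codes share stop codons and both read UGA as tryptophan, so this creates no premature stops.
2. We will build coding sequences by extracting and joining exons at those coordinates.
3. We will translate these sequences with code 3 and put that code in exported records. MFANNOT's own proteins will be discarded because they show leucine at CUN and isoleucine at AUA, where Saccharomyces has threonine and methionine.
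4. We will curate the public genomes by the same rules before pooling them. Otherwise, differences in annotation practice could look like differences between lineages.
5. We will verify an AUG start for each core gene and compare N-termini and lengths with curated homologs. An overhang beginning at AUA ahead of the conserved methionine will be trimmed unless direct evidence supports it. Screening for internal stops cannot catch these extensions because they are in frame.
6. We will compare starts with a second run under code 3. Extensions of a few to a few dozen codons are plausible, but that is only an estimate from base composition, and this comparison will show their actual size.
7. We will inspect truncations, readthroughs and intron boundaries separately, since changing codes does not repair them.
8. Only then will we build codon alignments and estimate dN/dS, with the selection software set to the yeast mitochondrial code.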